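Dear colleague,

Checks made inside one method can't tell you what the method itself contributes. Marine biologists face this when they infer plankton feeding habits from RNA. An apparent summer change of diet can survive resampling, yet disappear with another reference database, probably because each database recognises different transcripts. Any verdict near a dividing line can depend on such an unvaried choice. That brings me to your plan.

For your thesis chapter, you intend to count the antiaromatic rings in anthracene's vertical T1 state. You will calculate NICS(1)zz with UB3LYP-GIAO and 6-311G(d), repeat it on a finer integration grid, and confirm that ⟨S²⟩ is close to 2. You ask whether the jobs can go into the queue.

UB3LYP is your database, and the finer grid is your resampling. Both runs can agree and still mislead you. In small acene triplets this functional gives values some 10–30 ppm above full π-space CASSCF, although we don't know why, and a good ⟨S²⟩ is no protection. You would count three antiaromatic rings where CASSCF finds one, with nonaromatic rings on either side.

Please change the plan first. The biologists may have no grounds for preferring either database, but you have a better reference available. Run state-optimised CASSCF-GIAO in Dalton, with all fourteen π electrons in fourteen orbitals, and leave rings within a few ppm of zero out of your count. If you can't get the computing time, add UHF-GIAO at the same geometry and basis, since it usually errs the other way. Where modest values fall on opposite sides of zero, report both and call the ring probably nonaromatic.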